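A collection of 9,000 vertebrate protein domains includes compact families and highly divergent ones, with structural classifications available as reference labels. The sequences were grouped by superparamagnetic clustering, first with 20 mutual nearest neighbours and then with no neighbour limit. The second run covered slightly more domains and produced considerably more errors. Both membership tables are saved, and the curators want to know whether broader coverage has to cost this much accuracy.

The usual reading charges the extra errors to the extra domains, but this assumes that everything else stayed put. Lifting the neighbour limit K adds edges throughout the graph, so established clusters change too.

Let S₁ and S₂ be the errors among domains clustered in both runs, L the former errors among dropouts, and G the errors among newcomers. The totals are S₁ + L before and S₂ + G afterwards. Subtracting gives:

Error change = (S₂ − S₁) + G − L.

Because shared domains are numerous, their term can dominate even when most newcomers are right. How often it does is not well established, so calculate it from both tables.

To prevent that damage, hold memberships fixed. Cluster at K=2, scan temperature, and freeze every cluster that melts without splitting into subclusters of three or more. Substitute for each its member with the least summed distance to the others. Cluster those with the unassigned domains at K=6, repeating at 20, 64 and unlimited K. Early mistakes persist, so check accuracy every round.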